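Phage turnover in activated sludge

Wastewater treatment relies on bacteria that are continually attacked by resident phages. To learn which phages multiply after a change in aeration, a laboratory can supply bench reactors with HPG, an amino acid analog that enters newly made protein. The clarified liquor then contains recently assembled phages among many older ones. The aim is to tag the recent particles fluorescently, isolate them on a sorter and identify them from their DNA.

Give the phages about six hours of click labeling, under argon, with only 0.1 µM dye. Borrowing the half-hour reaction used for sludge bacteria risks an apparently empty gate, because each phage carries few labeling sites and barely registers on a cytometer. Adding more dye is likely to increase nonspecific staining. Dilute dye probably sticks less but needs more time, and removing oxygen keeps the copper active throughout. The DNA can still be amplified afterward.

Run one reactor with 10 µM HPG and another without. The five-day incubation used for coastal water may need adjusting. Collect the particles from each on 100 kDa filters and give them three washes in PBS filtered to 0.02 µm.

Sparge the buffers and reagents with argon. Using freshly mixed cocktail, bring each sample to roughly 250 µL at 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mem sodium ascorbate and 25 mM aminoguanidine, with the last two both at 25 millimolar. Let the six hours pass at room temperature in a sealed, nearly full tube shielded from light.

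Wash on 100 kDa filters again and counterstain with SYBR Gold. Refrigerate at 4 °C for no more than 12 hours before sorting. Draw the gate on AF647 and side scatter, above the signal from the identically clicked HPG-free sample. Inspect some sorted particles under the microscope for both dyes. Open the rest with a liquid nitrogen freeze and alkali, then prepare DNA by multiple displacement amplification.

These conditions come from seawater work and are not established for sludge. Divide both concentrates between half-hour and six-hour reactions, and view them without changing instrument settings. Keep the half hour only if labeled phages stand clear of their control. Also compare viral contigs from matched particle numbers and read depths. Expect poor recovery of RNA phages and genomes under 10 kb, and do not assume that sorted phages remain infectious or their genomes unbroken.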